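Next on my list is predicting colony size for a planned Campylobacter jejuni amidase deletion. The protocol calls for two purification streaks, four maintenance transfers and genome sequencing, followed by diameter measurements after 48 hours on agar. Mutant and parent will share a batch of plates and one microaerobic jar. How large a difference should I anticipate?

Uneven oxygen exposure is the familiar worry with this organism, but both strains will be in the same jar.

The protocol does, however, keep a damaged strain dividing for a long time before testing it. Cells may compensate along the way, leaving less damage to see. After these six transfers I expect a smaller gap between mutant and parent than a new isolate would show, and I could end up understating how much growth depends on the amidase.

I cannot put a number on the gap. I do know that this mutant's poor growth and chaining can ease greatly within about five passages, by an unknown route, without any suppressor turning up in the sequence.

I will therefore add an early measurement. Several independent isolates, pinpoint colonies included, get frozen and scored for size, texture and chaining as soon as I have them. They and the parent then go through the six transfers, and I plate early and late stocks together with minimal regrowth. If the late colonies are larger, I will give both sizes with passage numbers, treating the early size as the closest to the deletion's effect.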